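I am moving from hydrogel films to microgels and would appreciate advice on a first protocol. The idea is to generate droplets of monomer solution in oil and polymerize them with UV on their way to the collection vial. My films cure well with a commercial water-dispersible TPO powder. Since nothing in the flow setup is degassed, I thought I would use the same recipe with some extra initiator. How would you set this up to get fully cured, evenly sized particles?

I would use far less initiator. Check the label, because such powders are typically about 5% TPO, with surfactant making up the bulk. As little as 0.1 wt% can reduce interfacial tension until the stream jets and breaks into irregular drops. Your films never had to pinch off from a nozzle, so they could not show this.

First, keep the monomer near 25 wt%. Concentrated solutions can gel in seconds where dilute ones need minutes. If yours is N-acryloyl glycine, work around pH 3 and leave out calcium.

Second, and most important, run photorheology on successive tenfold reductions of powder and pick the lowest that always gels. Without that instrument, begin at 0.001 wt%, counted as whole powder. Stir 10 mg into 10 g of water, then use 10 mg of the dispersion per gram of final solution. A comparison with dissolved oxygen will suggest that this cannot work, yet concentrated droplets can cure at this level given enough time.

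Third, supply that time. Aim for about 20 minutes of UV, and no less than ten times your film gel time. Divide the lit tubing volume by the combined flow to check. For example, 1.2 mL of FEP tubing suits 3.6 mL/h.

Fourth, adjust the pumps until you see steady dripping. For a coaxial device, try 60 µL/h aqueous and 3000 µL/h oil.

Finally, measure roughly 100 particles in oil, seeking a coefficient of variation under 10%, and assess conversion by FTIR. Cloudiness or fragments mean you should extend exposure before touching the powder. Tiny, variable particles mean you should lower the powder or flow. Fused ones point to merging before gelation.

The evidence covers one monomer and device, and the surfactant explanation is an inference, so trust your own checks. Dim light, unavoidably brief exposure, dilute monomer, or substantial oxygen entry may demand more initiator. A surfactant-free one would avoid this particular ceiling, although too much can also hinder gelation.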